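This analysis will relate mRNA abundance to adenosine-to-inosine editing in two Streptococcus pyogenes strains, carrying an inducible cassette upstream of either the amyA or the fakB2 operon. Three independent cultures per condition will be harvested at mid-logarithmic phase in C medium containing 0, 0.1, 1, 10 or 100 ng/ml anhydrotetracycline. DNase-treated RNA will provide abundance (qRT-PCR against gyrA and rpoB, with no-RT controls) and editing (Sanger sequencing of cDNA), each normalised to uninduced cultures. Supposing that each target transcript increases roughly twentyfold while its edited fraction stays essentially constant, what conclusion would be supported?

Inosine pairs with cytosine during reverse transcription, so an edited adenosine appears as guanosine in the cDNA sequence. The G peak as a share of the combined A and G signal estimates the fraction of transcripts edited, while qRT-PCR measures the amount of transcript, edited or not. The edited fraction reflects how quickly each molecule is edited relative to how long it survives. If the editing enzyme were already near capacity for these targets, extra transcript would dilute the edited molecules and the fraction would fall. If it had capacity to spare, each molecule would retain about the same chance of being edited.

Sanger peak ratios are only moderately precise, so we should consider whether they could hide a real dependence. A shift of a few percentage points could be missed. However, a fixed editing output spread over twenty times as much RNA would take an illustrative 20% edited fraction down to about 1%, effectively erasing the G peak. For sites with measurable editing in uninduced cultures, that would be obvious across three independent cultures. The abundance increase is also well beyond ordinary qRT-PCR variation, and is referenced to two genes with controls for residual DNA.

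The result would therefore support the conclusion that the edited fraction of amyA and fakB2 is essentially independent of transcript abundance over the range tested. The number of edited copies rises roughly twentyfold along with the total, meaning that editing keeps pace with supply and shows no sign of saturation. Agreement between two separately induced operons makes a peculiarity of one transcript unlikely. We will report that, in mid-logarithmic cultures in C medium, expression level is not a major determinant of the proportion edited at either site.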